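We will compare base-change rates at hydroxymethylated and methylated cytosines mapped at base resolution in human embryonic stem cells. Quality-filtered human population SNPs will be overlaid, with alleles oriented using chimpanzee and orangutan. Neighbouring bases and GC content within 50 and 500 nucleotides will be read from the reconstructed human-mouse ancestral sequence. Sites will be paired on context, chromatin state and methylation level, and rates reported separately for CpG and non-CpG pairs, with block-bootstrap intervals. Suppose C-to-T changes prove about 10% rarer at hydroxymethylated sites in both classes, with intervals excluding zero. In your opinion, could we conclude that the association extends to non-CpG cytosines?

The detail that stands out is that neighbouring bases come from the human-mouse ancestor, roughly 80 to 90 million years old, whereas the modifications and SNPs belong to modern humans. For GC content over 50 or 500 nucleotides this matters little, because individual differences largely average out. For the single base that defines a CpG, it matters greatly. That base may have changed since, and CpGs turn over so quickly that they are particularly hard to reconstruct. Some present-day CpGs will therefore be labelled non-CpG.

Could there be enough to drive the result? Yes, because almost all hydroxymethylation in these cells is at CpGs. Even if only a few percent were mislabelled, they could outnumber the real non-CpG hydroxymethylated sites. Their methylated partners may well be mislabelled CpGs too, since pairing on methylation level favours them over the typically weakly methylated non-CpG sites. Methylated CpGs also undergo C-to-T changes roughly ten times faster, so they would dominate the SNP counts.

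A similar 10% deficit in both classes is thus what you would expect from measuring the CpG association twice. Bootstrap intervals cannot reveal this misclassification, and I would not conclude that the association extends to non-CpG cytosines.

Reassign context from the human sequence, using chimpanzee and orangutan to orient polymorphic positions, and exclude from the non-CpG class any site that is CpG in the stem cell line. Then pair the sites again. The remaining set may be too small to resolve a 10% difference.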